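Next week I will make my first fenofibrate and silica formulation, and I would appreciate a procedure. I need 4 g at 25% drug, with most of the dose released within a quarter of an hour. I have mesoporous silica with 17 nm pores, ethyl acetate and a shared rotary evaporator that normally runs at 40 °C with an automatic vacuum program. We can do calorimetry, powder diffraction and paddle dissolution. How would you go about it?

Switch off the automatic program and let the solvent boil at room pressure. The usual cool evaporation tends to leave a little crystalline fenofibrate and noticeably slower release. Heat probably helps by delaying saturation while the pores take up the drug, and under vacuum the liquid cannot get hot enough.

Dissolve 1.0 g of fenofibrate in 50 mL of ethyl acetate and add 3.0 g of silica. Open the vent, set about 50 rpm and warm the bath until the mixture boils at 77 °C. Once you see no more liquid, start the pump and give the solid 30 minutes below 10 mbar. Follow this with a residual solvent measurement.

Look for crystals with both of your instruments, now and after storage, and track release for two hours in non-sink medium so that any precipitation shows. Your loading suits those pores, although results may vary between silicas. If release disappoints, confirm that the mixture really reached its atmospheric boiling point before you try another solvent or a lower drug content.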